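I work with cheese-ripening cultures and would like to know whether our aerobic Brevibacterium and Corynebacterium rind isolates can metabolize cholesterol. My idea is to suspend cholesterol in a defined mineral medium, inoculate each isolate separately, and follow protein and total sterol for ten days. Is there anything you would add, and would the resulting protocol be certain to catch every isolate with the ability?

I would add two other ways of supplying the cholesterol. Some aerobic actinobacteria leave it untouched unless a suitable carrier is present, and strains differ in which they accept, for reasons still unclear. Your rind isolates belong to that broad group, so check for the same behavior.

Alongside the plain suspension, prepare one medium with methyl-β-cyclodextrin and another with tyloxapol. Reasonable opening doses are 1% and 0.2%, respectively, with 0.5 mM cholesterol. Lower them if they hinder growth on a known substrate. Run duplicates against matching sterile and sterol-free flasks, and extract cells and liquid together. Where all three fail, repeat them with an additional organic substrate, and describe any removal as metabolism without claiming growth on cholesterol.

No, this is not certain to catch everything. Trying both carriers does recover activity that a single condition misses, but the doses are not proven optima, and some steroid degraders stay negative on cholesterol despite such changes. Complete both rounds anyway, and report any remaining isolates as showing no detectable metabolism in those media.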